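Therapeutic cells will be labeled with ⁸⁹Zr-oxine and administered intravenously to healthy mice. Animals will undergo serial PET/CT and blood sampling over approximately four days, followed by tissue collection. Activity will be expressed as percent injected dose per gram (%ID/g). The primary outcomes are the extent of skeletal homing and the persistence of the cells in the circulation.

Reading activity directly as cells would overstate both outcomes, potentially severalfold, because dying cells shed zirconium that circulates and binds bone. Controls alone cannot eliminate that signal.

Primary estimates will therefore come from mice receiving deferoxamine, 50 mg/kg intramuscularly in alternating legs, 30 minutes before infusion and three times daily until imaging ends. This promotes excretion of shed metal before it deposits. A ⁶⁸Ga version would use deferiprone, 26 mg/kg by gavage.

An unchelated arm will estimate removable background, and free-isotope arms with and without drug will estimate the residue. Live cells must first show equal retention in drug and buffer, including prolonged exposures, against a detergent-lysed control.

Donor-specific blood qPCR will be converted as %ID/g = 100 × cells per gram ÷ cells injected. Agreement will be judged by a ratio of curve areas near one, rather than by correlation. Marrow and bone will be counted separately.

Because the regimen has little validation, tolerability will be piloted. Retained activity will not be taken as proof that cells are alive.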